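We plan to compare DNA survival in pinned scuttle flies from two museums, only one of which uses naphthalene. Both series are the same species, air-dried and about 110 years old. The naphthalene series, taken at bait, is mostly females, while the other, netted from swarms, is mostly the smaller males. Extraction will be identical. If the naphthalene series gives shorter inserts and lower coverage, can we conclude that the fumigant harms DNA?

Your storage treatments also differ in the size of the bodies that went into them. Much of a specimen's fate may be settled in its first days, before it is dry enough for decay to stop. A plumper body probably spends longer in that state, and no cabinet can repair the damage afterwards.

Since your larger flies sit mostly in the naphthalene drawers, any such early loss would be charged to the fumigant. You might even think the case especially strong, because those flies had more DNA to begin with.

In old pinned Drosophila, preservation seems to outweigh mass: females can give the weak libraries while males of about 1 mg give good ones. Drying speed is only a proposed explanation, and results from other labs are mixed, so for scuttle flies this is a suspicion to test.

Borrow the scarcer sex from each museum, and record sex and thorax length before extraction. Sequence lightly, then compare insert length, mapped fraction and autosomal coverage between the sexes within each collection. If females are worse in both, the pooled comparison is confounded. Then compare males with males and females with females across museums, and treat only a gap that persists there as evidence about collection history, of which naphthalene is one part.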